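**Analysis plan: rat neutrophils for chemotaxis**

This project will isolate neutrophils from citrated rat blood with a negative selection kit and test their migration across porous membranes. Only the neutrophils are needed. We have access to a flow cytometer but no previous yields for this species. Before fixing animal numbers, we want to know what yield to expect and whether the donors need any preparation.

Begin with untreated rats, and measure recovery and platelet-neutrophil aggregates in one routine isolation before fixing animal numbers. Multiplying a reference blood count by the volume drawn would ignore losses during selection.

**Expectations.** In mice with human FcγRIIA on their platelets, platelet-depleted donors can provide two to three times as many neutrophils per mL as untreated ones. Loss of platelet-bound cells is one possible reason, and a rise in circulating neutrophils is another. The evidence is limited and apparently comes from that strain alone. A similar shortfall is only a risk in rats, so our budget will assume no gain.

**Measurements.** We will take absolute neutrophil counts before and after selection and record the share bearing a platelet marker. Reagents validated for rats will replace the Ly6G and CD41 stains used in mice. Recovery will be total neutrophils out divided by total neutrophils in. Expected yield per donor will be blood concentration times volume times recovery.

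**Interpretation.** Sufficient yield will mean that donors stay untreated. Poor recovery with few starting aggregates will send us back to the kit and handling. Frequent aggregates and inadequate yield despite clean technique will justify a depletion pilot. If compatible with migration, P-selectin blockade or EDTA may first be tried on a divided sample as an inexpensive, unproven option.

**Conditional pilot.** We will select a rat-appropriate depleting reagent and dose with veterinary advice. The mouse starting regimen, about 2 µg/g of intravenous anti-GPIbα several hours to a day ahead, cannot be assumed to transfer. We will include matched control-antibody donors, confirm that more than 90% of platelets are gone and monitor for bleeding. We will then compare yield per mL, its variability, neutrophil activation and chemotaxis.

**Final allocation.** Animal numbers will rest on untreated yields unless the pilot delivers more cells with activation and chemotaxis unchanged.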